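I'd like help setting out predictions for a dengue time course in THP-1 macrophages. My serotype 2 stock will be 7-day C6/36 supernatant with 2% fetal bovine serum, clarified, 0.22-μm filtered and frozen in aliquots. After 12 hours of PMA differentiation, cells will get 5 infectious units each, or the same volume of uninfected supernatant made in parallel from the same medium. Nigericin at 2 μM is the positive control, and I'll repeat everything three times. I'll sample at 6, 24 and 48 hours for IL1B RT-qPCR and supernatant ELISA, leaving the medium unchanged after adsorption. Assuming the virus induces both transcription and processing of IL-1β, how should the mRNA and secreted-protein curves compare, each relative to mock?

Relative to mock, IL1B mRNA should rise first, probably by 6 hours, then level off or decline by 24 to 48 hours. Secreted IL-1β should lag, with little excess at 6 hours, a clear increase at 24, and the highest concentration probably at 48.

The transcript reflects current synthesis and decay, whereas protein must be translated, cleaved and released, and then accumulates in the unchanged medium. Its fold change may plateau if mock cultures also keep secreting.

Endotoxin would pass your filter, but any from the serum or medium reaches the parallel mock equally, and gross contamination of the virus flask alone is unlikely. You can reasonably attribute the difference to the virus.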